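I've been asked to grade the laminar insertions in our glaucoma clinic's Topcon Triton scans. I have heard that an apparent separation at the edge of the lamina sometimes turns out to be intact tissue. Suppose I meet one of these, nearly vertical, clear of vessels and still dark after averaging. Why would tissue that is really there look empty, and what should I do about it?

The tissue does return light, but polarization-dependent detection misses it. That much is established, and it produces a false band on 1 µm swept-source instruments such as ours. What changes the polarization is less certain. Birefringent scleral collagen is the likely source, though other birefringent tissue along the beam could be responsible.

This explains why averaging won't help me, since the band isn't random noise. It can also run through several B-scans and show en face.

Fortunately, the remedy works whichever tissue is responsible. I need a polarization-diversity OCT volume, with the reference powers of its two orthogonal channels balanced. From the complex signals E1 and E2, I'll reconstruct |E1 + E2|², which mimics the conventional scan, and find my gap there. Then I'll inspect the identical spot in |E1|² + |E2|², on B-scans and en face.

A gap that fills in is an artifact. One that persists without a vessel shadow gets graded as a probable disinsertion. For patients I can't rescan, I'll name the Triton and write, "Suspected laminar disinsertion; birefringence artifact not excluded."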